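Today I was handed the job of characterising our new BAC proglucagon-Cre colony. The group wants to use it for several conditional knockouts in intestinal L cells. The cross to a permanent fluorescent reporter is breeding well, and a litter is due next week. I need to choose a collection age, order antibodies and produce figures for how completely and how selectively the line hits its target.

Taking the newborns would be quick, but they would flatter the line. It also marks hormone-negative mesenchymal cells in the villus interior, and those turn up postnatally. I'll collect at our adult phenotyping age.

My reflex order would be chromogranin A and HuC/D, with CD45 in reserve. None would tell me what those cells are. I need GLP-1 plus vimentin and α-smooth muscle actin, as neither mesenchymal stain can be trusted to catch them all.

The biggest decision is to count lamina propria from the outset, alongside epithelium. I'll take confocal stacks through many villi, proximal duodenum included, so I don't miss the clusters. A vimentin-positive epithelial cell containing GLP-1 still counts as an L cell.

Per mouse and region, I'll divide labelled GLP-1 cells by total GLP-1 cells for coverage, and by labelled cells in both compartments for specificity. I'll also log the proportion of labelled cores.

This stroma can apparently cause a phenotype, though only tumour-suppressor evidence exists. Each target therefore needs stromal expression and recombination checks, with an epithelium-restricted driver as confirmation if both compartments express it.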